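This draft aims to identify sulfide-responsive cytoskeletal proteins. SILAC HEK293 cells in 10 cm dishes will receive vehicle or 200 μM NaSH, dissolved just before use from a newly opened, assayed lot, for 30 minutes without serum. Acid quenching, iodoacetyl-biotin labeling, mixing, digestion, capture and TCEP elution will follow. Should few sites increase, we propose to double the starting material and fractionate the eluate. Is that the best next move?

Comments: A spoiled stock would be most people's first thought, but fresh solution from an assayed lot makes that unlikely.

The fallback improves detection while leaving a short, indirectly acting stimulus unverified. If a stimulus has to pass through another reaction to leave its mark, there may be very little mark to find, however deeply one looks.

NaSH reaches reduced cysteines only by way of oxidation, probably a bottleneck here. This dose and duration can leave HEK293 persulfide sites almost wholly unchanged, even where polysulfide or hours of a slow donor raises most of them. Fractionation might reveal rare responders, but could simply spend weeks lengthening a list of basal sites. Other labs do see total persulfidation rise with sulfide salts in other cells, and the reason is untested, so establish what happens in yours.

1. Pilot the NaSH pulse against vehicle, with 200 μM Na₂S₄ for 30 minutes as a positive control.
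2. Divide ratios by the median of non-cysteine peptides in the unenriched input. Centering the eluate would erase a broad response.
3. If both donors are flat, troubleshoot reagents, enrichment and normalization.
4. If only NaSH is flat, measure total persulfidation in identically treated cells, to see whether a second assay agrees.
5. Since sulfide is your subject, then pilot several doses and exposures from 1 to 24 hours, and include 1 mM GYY4137 for four hours.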